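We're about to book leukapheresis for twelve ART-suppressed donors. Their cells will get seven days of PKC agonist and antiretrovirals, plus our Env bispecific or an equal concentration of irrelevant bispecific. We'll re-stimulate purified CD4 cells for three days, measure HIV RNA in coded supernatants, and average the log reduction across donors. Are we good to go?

Notice that even your reference cultures spend a week being strongly stimulated. When groundwork produces the same change as the treatment, it can consume the range in which you would see a difference. Horse skin offers an example: shaving and scrubbing can ulcerate control sites, obscuring whether an injected formulation harms the surface.

Your groundwork is the agonist, which may deplete or desensitise inducible cells. If half your donors consequently couldn't show a benefit, your mean log reduction would roughly halve, underselling the bispecific.

Agonist alone does lower re-stimulated RNA in some people, although how often is poorly known. Before booking, budget cells for replicate vehicle and agonist-only arms from each donor. Set a rule for a drop exceeding replicate variation, and apply it before decoding the active arm. Present your overall average alongside averages for donors with and without that drop. Exclude nobody, treat nulls in affected donors as unresolved, and recruit extra people to allow for them.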